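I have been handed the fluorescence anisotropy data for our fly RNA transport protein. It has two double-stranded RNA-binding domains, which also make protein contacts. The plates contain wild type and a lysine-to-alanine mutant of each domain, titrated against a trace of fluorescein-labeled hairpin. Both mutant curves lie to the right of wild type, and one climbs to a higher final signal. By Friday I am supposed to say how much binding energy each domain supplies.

I could convert the midpoints straight into energies, but that assumes all three proteins form the same kind of complex. Anisotropy reports tumbling and does not count subunits. The higher signal could reflect a less mobile dye, or the weaker mutant could be building a bigger particle. Disabling one domain of TRBP can enlarge its RNA complex, apparently through multimerization. Perhaps domains left without RNA stick together, though that is unproven. I need sizes first.

1. I will titrate all variants from subnanomolar to micromolar on native gels, with low and high wild-type lanes as markers. A slower mutant band is suspicious even if it is the only band.

2. The deciding experiment is gel filtration at three or more protein concentrations across each transition, with immunoblots to locate the protein. A steady peak suggests a defined complex, while a climbing mass suggests multimers. I will use the plate assay's buffer and protein batches, since either could affect assembly.

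3. I will run the hairpin alone, because RNA can elute as though it were heavier, and each protein alone, to see whether assembly needs RNA. Column stoichiometries are approximate, so ambiguous peaks go to light scattering.

4. I will add increasing unlabeled hairpin to preformed complexes. A faster complex on the gel would suggest that extra protein is moving onto the new RNA. Direct release of free probe would fit either a 1:1 complex or a stable oligomer.

5. Only where stoichiometries match will I calculate a domain's contribution as ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Otherwise I will list apparent Kd values beside sizes and cross-check with isolated domains verified to be monomeric.

I cannot even offer a mismatched ratio as an upper or lower limit, because avidity could tighten apparent binding and sequestration of protein could weaken it. If the sizing is unfinished on Friday, I will present apparent affinities only.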